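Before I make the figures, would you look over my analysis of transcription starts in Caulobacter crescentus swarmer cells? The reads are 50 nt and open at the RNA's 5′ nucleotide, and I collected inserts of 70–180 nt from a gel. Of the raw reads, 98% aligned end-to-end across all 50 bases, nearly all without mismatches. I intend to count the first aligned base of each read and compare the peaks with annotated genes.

Each read in such a library starts at an RNA's 5′ end and proceeds along the insert, entering the 3′ adapter only if the insert runs out first. That can happen often even after a gel cut. When it does, many raw reads fail whole-length alignment, and their starts have to be recovered by trimming or prefix matching and counted by length.

In your case, 98% of the raw reads already match the genome over all 50 bases. Reads carrying substantial adapter could not do that, so there is no sizable pool of short inserts to recover. Go ahead with the alignments you have.

Count the 5′ base separately on each strand, remembering that for a reverse-strand read it is the highest aligned coordinate. Where a read fits n places equally well, assign 1/n to each, and save a second track containing only unique placements. Make sure that a few familiar promoters show peaks at their known starts, then relate the peaks to downstream genes and draw your figures.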